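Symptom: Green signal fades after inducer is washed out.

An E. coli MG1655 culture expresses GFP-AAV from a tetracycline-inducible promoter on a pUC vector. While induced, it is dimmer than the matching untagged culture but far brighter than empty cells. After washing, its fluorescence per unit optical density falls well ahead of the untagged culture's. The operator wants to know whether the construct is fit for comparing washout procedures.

Action: Keep the construct and run the comparison. AAV can wipe out the signal when a single chromosomal copy supplies little protein, which is why integrated reporters should start with the milder ASV tag. A pUC vector provides many copies, and this culture is plainly bright, so that concern does not apply. Some dimming and faster fading mean that the tag is working. Because experience with these tags varies among laboratories, include a culture that keeps its inducer and check that it stays bright while the washed cultures fade.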